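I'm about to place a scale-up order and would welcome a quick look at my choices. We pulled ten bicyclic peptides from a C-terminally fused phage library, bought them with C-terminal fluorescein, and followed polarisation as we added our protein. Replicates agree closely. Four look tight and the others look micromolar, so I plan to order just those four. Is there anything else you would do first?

Measure small unlabelled batches of all ten by surface plasmon resonance, and let those affinities decide the order. Your six apparent failures each rest on a single dye position. Fluorescein can interfere at the very end that carried the phage, enough to hide a nanomolar binder, and close replicates cannot reveal that.

If you can, also titrate N-terminally labelled copies, since a large shift points to the label. The evidence is too limited to call either end generally safer. Abandon only those peptides that remain weak without dye.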